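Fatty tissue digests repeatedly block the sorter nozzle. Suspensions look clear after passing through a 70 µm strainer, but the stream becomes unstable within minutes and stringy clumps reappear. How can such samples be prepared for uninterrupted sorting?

The likeliest cause is DNA leaking from dying cells, which forms new strings after filtration. Include DNase I at about 100 µg/mL in the digest, then treat the washed cells again for 10 to 15 minutes at room temperature. Sort in HBSS with 1% BSA, 25 mM HEPES, 25 to 50 µg/mL DNase and 2 to 5 mM MgCl2. Leave out EDTA, which binds the cations DNase needs. Reduce cell death too, by digesting for only 30 to 45 minutes and pipetting gently.

Residual fat comes next, since droplets pass through strainers and foul the fluidics. Trim fat before mincing, spin the digest at 300 to 400 g for 5 to 10 minutes, and aspirate the floating layer completely. Move the pellet to a fresh tube, because lipid clings to the walls, and wash twice. Undigested collagen is less likely, but visible fibers call for finer mincing and fresh collagenase.

To tell these apart, add DNase and magnesium to a clumped aliquot and warm it for ten minutes. Strings that disappear are DNA. Under the microscope, lipid appears as refractile droplets, while collagen persists as fibers.

Use a 100 µm nozzle at about 20 psi, or 130 µm for large cells, with about 2 to 5 million cells per mL and a low flow rate. Keep the cells cool, load small portions, and pass each through a 35 to 40 µm mesh immediately before loading. Clean the nozzle and flush the sample line first, since residue from earlier clogs can destabilize a good sample.

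If blockages persist, remove dead cells and debris before staining. For leukocytes, a 40/80% Percoll gradient or CD45 bead enrichment works well, at some cost in yield, so try it on a spare portion first.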